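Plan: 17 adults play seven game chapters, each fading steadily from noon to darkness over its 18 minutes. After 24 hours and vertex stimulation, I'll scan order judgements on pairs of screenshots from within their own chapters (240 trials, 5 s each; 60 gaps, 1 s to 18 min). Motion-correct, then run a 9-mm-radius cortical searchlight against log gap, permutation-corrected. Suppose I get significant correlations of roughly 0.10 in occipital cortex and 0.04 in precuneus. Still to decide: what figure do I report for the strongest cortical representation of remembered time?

The steady fade makes brightness a clock. Within a chapter, frames one second apart are lit almost identically, while frames 18 minutes apart show noon and darkness. The brightness difference on screen therefore rises with the gap in every chapter, for every participant.

That is a large visual signal, and occipital cortex is very sensitive to luminance and contrast. It could produce a correlation of 0.10 with no memory involved. Taking the log of the gap preserves the ordering, so the two remain strongly correlated. Motion correction doesn't address this, and permutation testing only establishes that the association exceeds chance.

The precuneus value of 0.04 is not a safe fallback. Participants can answer by choosing the brighter frame as earlier, so that correlation could reflect visual differences or the ease of the comparison.

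I could add luminance difference, contrast and response time to the model, but with lighting so tightly tied to time, little independent variation will remain. The better fix comes before scanning: hold lighting constant, or vary it so that brightness difference is unrelated to gap. If the game can't change, I should re-render the screenshots under uniform lighting and check that people who never played cannot order them.

Decision: neither figure gets reported as the strongest representation of remembered time. From this design, I can report 0.10 and 0.04 only as correlations with a gap measure confounded with lighting.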